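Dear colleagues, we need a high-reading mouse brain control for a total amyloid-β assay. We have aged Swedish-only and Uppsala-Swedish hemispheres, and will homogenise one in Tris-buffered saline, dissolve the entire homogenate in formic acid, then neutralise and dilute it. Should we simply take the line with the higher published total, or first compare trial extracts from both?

Choosing a source by its overall content can backfire when preparation leaves a target-rich portion behind. Crab hormone stores, for instance, can look nearly empty if dissection misses the small regions holding the hormone.

For brain, that requires a fractionation. A 16,000 g spin should remove dense cores but probably leaves diffuse plaque fragments, so Uppsala-Swedish gives more aggregate signal despite its lower total, an advantage that reverses at 100,000 g.

You are dissolving the entire homogenate, so there is no discarded pellet, and compact and loose plaques both contribute. Total content is the right guide. Take Swedish-only, skip the trial comparison, and dilute into your assay's range as usual.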